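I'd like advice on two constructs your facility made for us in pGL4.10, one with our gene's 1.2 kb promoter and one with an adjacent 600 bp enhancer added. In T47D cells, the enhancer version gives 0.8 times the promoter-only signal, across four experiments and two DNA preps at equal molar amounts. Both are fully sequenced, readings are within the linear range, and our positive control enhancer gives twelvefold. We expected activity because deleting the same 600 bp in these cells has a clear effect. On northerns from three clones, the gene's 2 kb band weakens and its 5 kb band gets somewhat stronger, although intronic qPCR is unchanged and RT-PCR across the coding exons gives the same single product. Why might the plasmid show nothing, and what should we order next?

My best bet is that the 600 bp controls polyadenylation rather than transcription. Unchanged intronic signal suggests the gene is transcribed at the same rate, while the shift from 2 kb to 5 kb with the same coding exons points to different untranslated regions. An enhancer beside the promoter can improve cleavage at a weak proximal poly(A) site, so deleting it would send more transcripts on to a site about 3 kb downstream. The SV40 late site in pGL4.10 already processes nearly every transcript and would hide this. Few enhancers are known to act this way, so it needs testing.

I would order primers and a probe first. Run 3′ RACE on parental and deletion RNA and sequence the products. Also reprobe your northern with sequence just beyond the proximal site (check PolyASite), which should detect only the 5 kb band. RACE favours short products, so quantify the shift by qPCR of the extension relative to the coding region, using DNase-treated RNA and no-RT controls.

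If that fits, order both existing constructs with the SV40 late poly(A) region completely replaced by your proximal site. Use about 100 bp around it, keeping the upstream and downstream processing elements, since a whole UTR adds stability effects. Versions with the poly(A) signal mutated or absent will show the background.

Transfect the old and new pairs at equal molar amounts. The enhancer's fold effect with the proximal site, divided by its fold effect with SV40, estimates the processing effect. Look for a rise within the proximal pair too, since your 0.8 alone would give a ratio of 1.25.

To confirm a gain, transfect linearised plasmids and run qPCR on random-primed cDNA from DNase-treated RNA. The enhancer should lower read-through beyond the proximal site relative to luciferase. Check that reporter mRNA stability and the start site are unchanged, using actinomycin D and 5′ RACE.

If the fragment actually lies near the short transcript's 3′ end in the genome, you may have deleted the poly(A) site itself, so test it in place of SV40, in its natural orientation. If both transcripts share a 3′ end, an alternative start site becomes the better explanation. In that case, do 5′ RACE and order the 600 bp alone in promoterless pGL4.10, in both orientations.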